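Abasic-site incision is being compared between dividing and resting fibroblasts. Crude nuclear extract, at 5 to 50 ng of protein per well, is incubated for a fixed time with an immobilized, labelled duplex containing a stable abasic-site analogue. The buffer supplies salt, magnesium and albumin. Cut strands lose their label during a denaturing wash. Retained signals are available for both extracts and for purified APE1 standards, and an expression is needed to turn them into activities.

Convert the signals directly using the standards. Competitor DNA becomes necessary above roughly 0.5 µg of extract, where other proteins probably cover the substrate, but these loads are at least tenfold lower.

With accessible substrate, intact molecules S disappear as dS/dt = −kxS, where x is activity. Integrating over the fixed incubation and adding background C gives retained signal y = A·exp(−Bx) + C, with B = kt. Fit A, B and C to the standards, then invert: x = −ln[(y − C)/A]/B. Exclude readings near the plateau, and compare activity per nanogram where it is constant across dilutions.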